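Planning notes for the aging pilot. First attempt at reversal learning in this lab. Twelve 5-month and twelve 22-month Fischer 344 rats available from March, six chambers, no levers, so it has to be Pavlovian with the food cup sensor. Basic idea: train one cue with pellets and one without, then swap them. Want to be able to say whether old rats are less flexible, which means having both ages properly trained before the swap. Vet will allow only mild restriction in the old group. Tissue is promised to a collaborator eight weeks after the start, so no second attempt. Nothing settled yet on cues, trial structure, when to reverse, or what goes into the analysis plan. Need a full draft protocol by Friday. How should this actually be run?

I'll reverse each rat when it reaches criterion, with a deadline, so both ages start from comparable discrimination. A common reversal day is simpler, but risks overtraining the young rats and undertraining the old.

1. Week 1 is for handling, health checks, pellet familiarisation and two magazine sessions. I'll restrict both ages mildly, to about 90 to 95% of starting weight if the vet agrees, feed after sessions and record leftovers. The programs need testing before March.

2. Cues will be white noise and a clicker at about 75 dB, counterbalanced within age, since old albino rats often have poor vision and high-frequency hearing. I'll check orienting to both, and mix ages across four squads.

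3. Daily sessions will have 16 trials per cue, with no more than three alike in a row, 10-second cues and variable intervals averaging 90 seconds. One 45 mg pellet follows each CS+, which limits satiation.

4. Acquisition gets weeks 2 to 4, with at least eight sessions. I'll record percentage of cue time in the cup, entries and latency before pellet delivery, since rats differ in which shows their learning. My working criterion is CS+ time exceeding both pre-cue baseline and CS- time by 15 points for three consecutive sessions. Preset margins on entries or latency will also qualify.

5. Reversal starts the next session and lasts 15 sessions for every rat, finishing by week 7 and leaving week 8 spare. Rats missing the acquisition deadline on all three measures get reported separately.

6. The primary analysis is a mixed model testing age by cue by session during reversal. Its outcome is each rat's own first principal component of time, entries and reversed latency (10 seconds minus latency, zero without a response), z-scored across all that rat's trials and signed toward approach. This score isn't well validated, so I'll check loadings and report all three raw measures too. I'll also examine the cues separately, to distinguish perseveration from slow new learning, and check whether effects survive adjustment for acquisition speed and final performance. Twelve per age will only detect large effects, especially after attrition.

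If old rats leave pellets early on, I'll try a more palatable flavour for everyone. Before Friday, I need to ask about spare old rats and confirm that the collaborator accepts tissue from restricted, trained animals.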